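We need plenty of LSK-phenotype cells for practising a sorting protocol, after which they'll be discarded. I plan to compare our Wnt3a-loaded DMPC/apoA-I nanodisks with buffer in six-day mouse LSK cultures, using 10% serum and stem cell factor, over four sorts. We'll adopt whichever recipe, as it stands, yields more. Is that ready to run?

Most people would object that LSK markers don't prove stem cell function, but cells used for sorting practice need only the markers.

More interesting is that you're testing a package against nothing, which lets the wrapping take effect unnoticed. Virus-like particles, for instance, can give light in a tag assay without any tag, inflating estimates of their cargo. Likewise, although HDL can suppress progenitors in vivo, empty disks increase total and absolute LSK counts without detectable β-catenin stabilization. That may well happen in your wells.

It misleads only if you assign the gain to Wnt3a. You are choosing between complete recipes, and a cell counts equally whichever ingredient produced it.

Go ahead with your two groups. Calculate LSK yield as viable cells times LSK fraction, compare within each sort, and adopt the better recipe.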